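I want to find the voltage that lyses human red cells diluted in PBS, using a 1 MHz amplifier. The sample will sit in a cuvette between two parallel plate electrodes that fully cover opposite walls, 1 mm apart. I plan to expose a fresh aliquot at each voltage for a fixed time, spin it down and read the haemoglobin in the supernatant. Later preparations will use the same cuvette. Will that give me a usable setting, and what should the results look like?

Yes, that is the right test. Testing a still sample can mislead with flow-through chips that have planar electrodes on the channel floor. There, on limited evidence, red cells can settle on the electrode centres and stay whole although flowing cells lyse. The field in such a chip varies sharply from place to place.

Your plates cover opposite walls, so the field is essentially uniform, and a cell gets much the same exposure wherever it sits. You will also be using the cuvette just as you test it.

Expect haemoglobin near background at low voltage, rising towards a plateau if your amplifier can supply enough field. Include an unpowered aliquot and a fully lysed one to set the ends of the scale. Don't borrow voltages from microchips, whose gaps are far smaller. PBS heats readily, so start each aliquot at the same temperature and keep it well below 55 °C, where heat alone ruptures red cells.

Run the series as planned, count any surviving cells as incomplete lysis, and choose the lowest voltage that gives the release you need.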